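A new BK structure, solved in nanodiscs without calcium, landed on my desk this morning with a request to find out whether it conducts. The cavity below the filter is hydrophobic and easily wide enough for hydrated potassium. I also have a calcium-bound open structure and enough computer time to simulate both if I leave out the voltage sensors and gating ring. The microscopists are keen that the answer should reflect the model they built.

The usual choice would be to restrain the trimmed backbone throughout, but that could manufacture an open-looking result. Water may leave only after the inner helices close in slightly and swing their hydrophobic faces toward the axis. Freeing side chains alone will not permit this.

So my restraints end after minimization and 50 ns of hydration. Both structures then get at least 200 ns free at zero voltage, longer if water numbers, helix gaps, lining orientations or hinge hydrogen bonds are still changing. Next come six free 1 µs runs apiece in 1 M KCl, with a field of 0.3 V divided by box height. I will obtain current from net charge crossing per unit time.

I am looking for a large fall in both water and current relative to the calcium-bound pore, without expecting complete emptiness. I will trust only mild, reproducible tightening of an intact tetramer that the control does not share, and I must check for invading lipid tails. The microscopists will get separate descriptions of their model and its relaxed form.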